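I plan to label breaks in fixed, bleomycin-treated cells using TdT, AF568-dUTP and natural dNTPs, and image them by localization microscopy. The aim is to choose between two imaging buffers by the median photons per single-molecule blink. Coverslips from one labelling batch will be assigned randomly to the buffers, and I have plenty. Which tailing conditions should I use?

You have visible and invisible substrates contending for one enzyme, which tends to shortchange the slower one. With TdT, natural nucleotides probably outrun the dye and leave some breaks unmarked. People counting breaks therefore use excess dye and roughly 12 hours.

Some of your ends may well stay dark too. But that can only change your answer if missing ends enter the calculation, and yours is photons per detected blink. A dark tail contributes nothing in either buffer, and both groups share the same labelling.

Use an ordinary TUNEL recipe, with its usual spacers, for one hour at 37 °C. Wash, image with matched laser and camera settings, and compare the medians.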